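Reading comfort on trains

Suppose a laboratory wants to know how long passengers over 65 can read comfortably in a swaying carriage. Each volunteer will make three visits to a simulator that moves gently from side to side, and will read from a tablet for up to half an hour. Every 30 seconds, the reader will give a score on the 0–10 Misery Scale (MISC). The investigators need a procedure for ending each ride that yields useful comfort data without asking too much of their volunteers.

Most investigators would first choose to end the ride at MISC 6, since mild nausea sounds comfortably short of vomiting. In blindfolded fore-and-aft oscillation at 0.3 Hz and 1–2.5 m/s², that margin is unreliable. Across several sessions, about a quarter of adults retch or vomit on one or more occasions within half a minute of giving that stopping score. This describes young, mostly male adults who are somewhat prone to sickness. The risk for older readers swaying sideways is unknown, so prepare for it and check as follows.

1. Above all, arrange each ride as though it could end in vomiting. Mention this in the consent form, and place bags and cleaning materials beside the seat. If you stop at 6, a cautious allowance is one episode per four rides.
2. Teach readers that 6 means the very beginning of mild nausea, and give them a stop button that they can use at any score.
3. Follow each rating with "Do you feel any nausea, yes or no?" Stay attentive when scores flatten, because in fore-and-aft motion a flat stretch can precede retching.
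4. Run a pilot, watching each reader for five minutes after the ride. Then ask when nausea started and how bad it was at the stop.
5. If it started well before 6 or was already strong, teach the scale again and try stopping at any nausea. If retching came seconds after the first mild nausea, try an earlier limit.
6. For that limit, begin with the first score of 5 or more, or 4 for extra caution. This gives up the nausea data. Neither the lower limit nor the question has been shown to prevent vomiting, so keep the supplies even after a quiet pilot.

Reading comfort can be judged from early symptoms. For these passengers, pilot a stop at 4 or the first yes, whichever comes sooner, with a bag at every seat.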